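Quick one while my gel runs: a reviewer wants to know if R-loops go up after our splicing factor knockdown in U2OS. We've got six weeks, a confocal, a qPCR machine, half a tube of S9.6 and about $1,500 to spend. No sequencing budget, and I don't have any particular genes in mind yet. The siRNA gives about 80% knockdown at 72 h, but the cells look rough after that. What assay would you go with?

I'd do an S9.6 dot blot on genomic DNA with RNase H controls. It needs no candidate genes, uses little antibody and fits your time and budget, assuming you can use a western imager.

1. Harvest at 48 h, plus 60 h in the pilot, and confirm knockdown by western. Use the earliest time with good depletion, since dying cells will confound the result. Include a non-targeting control and ideally a second siRNA.
2. Isolate nuclei, digest with SDS and proteinase K, then phenol-chloroform extract and precipitate gently. Skip RNase A, which attacks hybrids in low salt.
3. Treat with RNase III, because S9.6 also binds double-stranded RNA, then clean up. Split each sample and incubate with or without RNase H, about 5 U per µg for 2 h at 37°C in its own buffer.
4. Quantify by dye fluorescence and spot 500, 250 and 125 ng on charged nylon without denaturing. UV crosslink, block in 5% milk and probe with S9.6 at about 1:1,000 overnight at 4°C.
5. Normalise to a duplicate membrane probed for dsDNA, and report the RNase H-sensitive signal from three independent transfections.

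The enzymes, membrane, dsDNA antibody and second siRNA should come to roughly $1,000 to $1,300. Allow two weeks for ordering and the pilot, and three for replicates. Freeze spare pellets at each harvest so a failed blot doesn't cost you a transfection.

If the reviewer wants a second method and you have antibody left, add DRIP-qPCR at the standard positive loci RPL13A and CALM3, with SNRPN as the negative. It takes 5 to 10 µg of antibody per pull-down, and those loci may not follow the global trend. Imaging catalytically dead GFP-RNase H1 is better for single-cell information, if you can borrow the construct. I'd avoid relying on S9.6 immunofluorescence, since much of that signal comes from ribosomal RNA.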